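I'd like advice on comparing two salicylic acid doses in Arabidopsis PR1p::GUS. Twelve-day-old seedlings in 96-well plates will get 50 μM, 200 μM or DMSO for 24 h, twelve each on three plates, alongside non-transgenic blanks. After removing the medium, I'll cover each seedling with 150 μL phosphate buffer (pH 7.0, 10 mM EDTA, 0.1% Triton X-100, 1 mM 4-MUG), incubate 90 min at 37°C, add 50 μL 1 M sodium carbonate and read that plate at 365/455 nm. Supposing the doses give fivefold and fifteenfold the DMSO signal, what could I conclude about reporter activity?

Since you aren't grinding the seedlings, the reading depends on substrate getting in and 4-methylumbelliferone getting out. Could enough product stay inside to distort the comparison? That is unlikely here. Twelve-day-old seedlings have very thin tissues, Triton permeabilises their membranes, and the product is a small molecule, largely uncharged at pH 7, with 90 minutes at 37°C to diffuse out. The carbonate then makes it strongly fluorescent in the same well. Any fraction retained should be similar in all three groups and largely cancel in the ratios, whereas producing a false threefold gap would require a large, dose-specific change in permeability.

Your non-transgenic seedlings account for background, and replication across three plates averages out differences in seedling size. Subtract the blanks and calculate fold changes against each plate's own DMSO wells.

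You could conclude that salicylic acid raises PR1 reporter activity in a dose-dependent way, about fivefold at 50 μM and fifteenfold at 200 μM, so the higher dose gives roughly three times the GUS activity per seedling.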